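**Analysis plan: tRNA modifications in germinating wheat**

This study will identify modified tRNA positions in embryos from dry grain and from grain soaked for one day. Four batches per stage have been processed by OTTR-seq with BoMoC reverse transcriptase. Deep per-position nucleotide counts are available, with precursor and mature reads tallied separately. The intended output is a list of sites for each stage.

**Calling rule.** High-confidence sites must exceed 10% misincorporation where the reference is G or C, or 5% where it is A or U, and have adjusted p < 0.05. Other significant sites will form a moderate-confidence list, expected to contain both noise and weak modifications.

**Rationale.** With this chemistry, G/C background can pass a flat 5% threshold. High coverage makes the noisier positions significant even against base-matched background, and four batches will simply repeat systematic errors.

**Computation.** Using mature reads, we will set t to each reference base's upper-quartile rate. For mismatch count k and depth n, we will calculate BetaCDF(t; k + 1, n − k + 1) and adjust these p-values by Benjamini–Hochberg. Recurring artifacts near strong modifications or in short repeats will be identified from mapped tRNAs and excluded.

**Calibration.** The thresholds are empirical archaeal values and are provisional for wheat. We will inspect log-scale rates for each base, with known modifications distinguished, and increase any threshold that background frequently crosses. We will verify recovery of m¹G37 and m¹A58. Uncalled sites will not be described as unmodified.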